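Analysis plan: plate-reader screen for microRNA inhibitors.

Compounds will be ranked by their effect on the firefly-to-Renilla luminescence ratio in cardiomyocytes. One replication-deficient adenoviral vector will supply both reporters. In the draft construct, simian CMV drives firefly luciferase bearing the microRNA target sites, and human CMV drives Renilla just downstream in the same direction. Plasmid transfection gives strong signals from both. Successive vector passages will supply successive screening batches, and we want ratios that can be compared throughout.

Replace simian CMV with an unrelated promoter, such as EF1α, before making any vector. Give the reporters different polyadenylation signals, and accept a dimmer firefly signal if necessary.

The two CMV promoters match at only about 61% of positions, but that divergence does not prevent recombination during adenoviral growth. The firefly gene between them could all but vanish by the third passage while Renilla and titre remain healthy. On the plate reader, this would resemble strong repression, with a baseline that drifts between batches. Successful plasmid transfection cannot exclude it.

Support for both the risk and the remedy comes from few constructs, so every screening batch will be checked. We will digest purified vector DNA beside the plasmid, releasing firefly as a separate fragment, and inspect for new bands or its depletion relative to backbone. Digital PCR will supply firefly/backbone ratios, and the vector ratio divided by the plasmid ratio will set an upper limit on the intact fraction. Batches with substantial loss will be rejected. For accepted batches, luminescence ratios will be normalised to vehicle wells on the same plate.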